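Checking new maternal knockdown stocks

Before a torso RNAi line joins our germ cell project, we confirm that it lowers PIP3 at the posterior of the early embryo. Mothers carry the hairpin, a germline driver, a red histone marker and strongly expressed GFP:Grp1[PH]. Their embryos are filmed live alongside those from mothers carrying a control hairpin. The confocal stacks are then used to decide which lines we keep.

Score each line by membrane-to-cytoplasm ratios in individual pole buds.

1. Disregard overall polar brightness. It can persist or spread without Torso, possibly through binding to other lipids, making effective hairpins look useless.
2. Divide each bud's mean membrane intensity by its mean cytoplasmic intensity, excluding the nucleus, to measure local recruitment. Average within embryos.
3. Plot the 300 seconds through cycle 10 metaphase, so that stages match.
4. Compare embryos at metaphase, because a decrease may be invisible 150 seconds earlier. Confirm this timing in a separate pilot, since knockdowns may differ from mutants.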